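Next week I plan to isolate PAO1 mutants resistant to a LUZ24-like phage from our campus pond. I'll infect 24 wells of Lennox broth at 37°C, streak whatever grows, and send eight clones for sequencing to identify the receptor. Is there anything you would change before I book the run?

I would test the broth first. Some phages in that group leave too many sensitive PAO1 alive in LB for mutants to be selected. In acetate minimal medium they clear the culture, and mutants without the Psl receptor grow out. Low surface Psl in LB might explain this, though growth rate or O-antigen shielding might too. Findings vary from lab to lab, so compare 24-hour OD600 curves in both media against phage-free wells. If your phage kills weakly in Lennox but clears in acetate, run your 24 wells in acetate.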